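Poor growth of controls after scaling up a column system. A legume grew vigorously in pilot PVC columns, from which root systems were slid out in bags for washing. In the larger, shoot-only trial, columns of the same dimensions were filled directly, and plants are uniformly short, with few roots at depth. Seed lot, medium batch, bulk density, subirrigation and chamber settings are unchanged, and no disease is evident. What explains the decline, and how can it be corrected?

The likeliest explanation is the loss of the bags, which were part of the root environment as well as a harvesting aid. In subirrigated sand and calcined clay, soybean can grow stunted and shallow-rooted in bare PVC where it thrives inside a polyethylene sleeve. Other legumes and media may differ, but your symptoms fit, and the bags are what changed.

Why a liner helps is uncertain. It may shield roots from something in or on the pipe, including cutting oil or fresh solvent cement, or it may alter water movement and aeration along the wall. If the bags were fabric, they may also have acted as wicks, leaving unlined columns too dry higher up.

The practical correction is to reinstate the same bags, fitted exactly as in the pilot, even though the roots are not needed. Line any border columns too, since stunted borders shade their neighbours less. To confirm the cause, compare shoot mass and rooting depth in four columns each of bagged, unlined, unlined with ventilation holes, and unlined but scrubbed and aired pipe for at least three weeks. Recovery with ventilation points to oxygen, and recovery with cleaning points to residues. If only the bagged plants recover, keep the liners.

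Meanwhile, open two or three poor columns and measure water content at 10 cm intervals. A saturated, sour or grey lower section, with roots stopping above it, indicates poor aeration. Dry medium above the base indicates failed capillary supply. Reasonable moisture with stubby, brown tips where roots touch the wall suggests contamination.

If the original bags are impractical at scale, try cheap polyethylene tubing, left open at the bottom so that water can still rise. If the columns prove waterlogged, drill mesh-covered holes of about 6 to 10 mm down the sides and lower the water level, or subirrigate intermittently with full drainage between cycles. Dry columns instead need a wick or top watering. Restart the trial once the controls grow normally, because stunted controls can mask or distort treatment effects even if they later recover.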